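When does failing a test say more about the test than the candidate? FTMap identifies drug pockets by how many clusters of virtual probes they attract. Its cutoff, borrowed from soluble proteins, rejects many real pockets in cell-surface receptors, probably because a limited supply of probes is divided among competing spots.

Similarly, Legionella pneumophila is expected to require cysteine and to clump antibody-coated latex. Some environmental isolates do neither, for reasons nobody knows, although PCR confirms their identity. Each test treats a common property of positives as a compulsory one.

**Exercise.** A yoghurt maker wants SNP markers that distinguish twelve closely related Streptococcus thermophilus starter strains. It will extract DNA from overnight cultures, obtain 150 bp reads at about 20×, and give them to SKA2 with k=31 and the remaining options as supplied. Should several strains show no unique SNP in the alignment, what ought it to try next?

**Solution.** Candidates are again being eliminated by a set requirement before anyone examines them, and the losses will fall on true cases with modest support. The compulsory property here is a k-mer count of at least 5. Markers in lightly sampled stretches are the counterparts of the low-scoring pockets and unusual isolates. Since a site must pass in most strains, well over half of the SNPs can be lost at 20×. The company might abandon strains as indistinguishable when their markers are already in its reads.

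Unlike the water laboratory, it may need no second assay. It should first run `ska cov`, including the shallowest read sets, to locate the count at which real k-mers outweigh sequencing errors. After inspecting the fit, it should rerun `ska build` from the reads with that `--min-count`. At this depth, expect about 3, and recovery of around nine-tenths of the SNPs. Only strains that still lack markers need go on to read mapping or deeper sequencing.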